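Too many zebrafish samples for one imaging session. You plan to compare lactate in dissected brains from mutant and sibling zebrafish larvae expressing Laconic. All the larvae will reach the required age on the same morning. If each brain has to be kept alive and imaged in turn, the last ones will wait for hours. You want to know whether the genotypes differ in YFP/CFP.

The bottleneck comes from assuming that the sensor is useless once fixed. In adult male fly mushroom bodies, Laconic still reports genotype differences after brief cold fixation. That is untested in zebrafish, so start from the fly protocol with a bath check.

Bathe fresh Laconic brains in PBS containing 0 or 40 mM L-lactate for 20 minutes. Fix in ice-cold 4% paraformaldehyde for 30 to 45 minutes and mount. Excite at 458 nm, collecting donor (480–500 nm), acceptor (525–545 nm) and autofluorescence (595–615 nm) simultaneously. Correct background and autofluorescence by linear unmixing, then average YFP/CFP over the same region in a 1 μm slice of each brain.

Lactate should lower the ratio, because binding reduces FRET. If it does not, image live and stagger the clutches. If it does, dissect mutants and siblings in PBS that morning, fix them with identical timing, and image them the same day. Read a higher ratio as less lactate, and report the comparison as a relative difference in fixed tissue.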